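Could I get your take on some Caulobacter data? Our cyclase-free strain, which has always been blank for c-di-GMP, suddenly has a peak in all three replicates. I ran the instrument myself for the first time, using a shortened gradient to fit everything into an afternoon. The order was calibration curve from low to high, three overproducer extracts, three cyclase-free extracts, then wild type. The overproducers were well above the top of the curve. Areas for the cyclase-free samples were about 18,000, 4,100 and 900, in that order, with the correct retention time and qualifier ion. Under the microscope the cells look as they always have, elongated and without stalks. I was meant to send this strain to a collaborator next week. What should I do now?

This looks like carryover from the overproducers, and your strain is very probably fine. The peak falls about 4.5-fold with each injection, as a washout would, and the cells still look cyclase-free. Carryover is real c-di-GMP, so retention time and qualifier match, and the shortened gradient probably cut the wash.

1. Restore the original gradient, turn on the needle wash and run blanks until they are clean.
2. Inject the cyclase-free extracts before anything concentrated. Use untouched aliquots or new extracts, since the needle may have contaminated the old vials. Follow with a low standard to show that you could have seen a peak.
3. At the end, inject one overproducer and three blanks using the short method. The same decay confirms the explanation.
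4. Repeat the other measurements with the full method, since wild type may be inflated and the overproducers were out of range. Dilute the latter into the curve, trying 1:10 and 1:100, and run them last with blanks between.

If blanks stay dirty, ask the instrument manager to check the needle seat, rotor seal and guard column. Only if fresh extracts are positive after clean blanks would I restreak from the freezer and check the deletions by PCR. Otherwise, send the strain as planned.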